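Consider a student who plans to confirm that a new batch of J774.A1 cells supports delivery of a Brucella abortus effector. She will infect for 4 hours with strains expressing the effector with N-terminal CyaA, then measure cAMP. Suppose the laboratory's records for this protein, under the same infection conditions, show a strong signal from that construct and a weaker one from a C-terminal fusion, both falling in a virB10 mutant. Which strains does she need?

She needs the existing N-terminal fusion in wild type and in the virB10 mutant, together with her routine controls.

Reporter placement matters when a protein has yet to give a secretion-dependent signal. An effector can read well with CyaA at one end and poorly at the other, and a relative's preference is no dependable guide. New candidates are therefore tagged at each end, and a negative from just one fusion is left unresolved.

Here the records concern the very protein she will use, under the same conditions. They show that her construct gives a secretion-dependent signal and is the stronger of the two. Including the other fusion would add nothing to her question about the cells.

She should infect the new batch as usual, including uninfected wells, CyaA alone and the laboratory's standard positive control. After 4 hours, she washes and lyses the cells and measures cAMP by immunoassay. If the wild-type signal exceeds the negative controls and clearly falls in the mutant, she can conclude that the new batch supports delivery.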